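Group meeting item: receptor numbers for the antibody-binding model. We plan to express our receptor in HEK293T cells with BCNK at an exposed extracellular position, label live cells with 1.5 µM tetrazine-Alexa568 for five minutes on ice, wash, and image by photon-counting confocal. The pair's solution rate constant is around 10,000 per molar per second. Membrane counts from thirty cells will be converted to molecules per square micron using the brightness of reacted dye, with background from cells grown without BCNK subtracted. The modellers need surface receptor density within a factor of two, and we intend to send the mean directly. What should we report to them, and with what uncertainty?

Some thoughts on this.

The conversion gives the density of attached dye, which equals receptor density only if nearly every receptor is labelled. The rate constant, concentration and 300 seconds multiply to 4.5, predicting 99 percent completion. If ice slows the reaction threefold, completion is still about 78 percent, so temperature alone probably fits within the tolerance. Cold also suppresses internalisation, using reacted dye for calibration accounts for tetrazine quenching, and thirty cells should give a usable mean if chosen without regard to brightness.

That calculation, however, describes fresh, freely accessible reactants in solution. It assumes that every receptor still carries a working BCN group. Here the strained alkyne spends many hours in culture and passes through the cell and its secretory pathway before meeting the dye. BCN can be lost through thiol addition or oxidation, and a receptor bearing a dead handle can still reach the surface and bind antibody. The protein surface and glycocalyx may also slow the reaction of surviving handles, compounding the effect of cold. Together these could readily leave fewer than half the receptors labelled, although results on such live-cell shortfalls differ between labs.

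Nothing in the plan would reveal this. Cells grown without BCNK measure dye sticking, and even a labelling plateau would show only that the reactive handles had been used up. Incorporation at endogenous amber codons could add some signal, but that is probably smaller for a well-expressed receptor and cannot be relied on to cancel the loss.

The mean should therefore be reported as labelled receptor density and a probable lower bound on the total. Its standard error describes cell sampling only. An undercount beyond twofold is a substantial risk, though its size cannot be inferred from these data. Before claiming factor-of-two accuracy, measure the labelled fraction on the same cells using a saturating, calibrated fluorescent Fab or ligand in a second colour, then send the corrected density with that calibration's uncertainty included.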